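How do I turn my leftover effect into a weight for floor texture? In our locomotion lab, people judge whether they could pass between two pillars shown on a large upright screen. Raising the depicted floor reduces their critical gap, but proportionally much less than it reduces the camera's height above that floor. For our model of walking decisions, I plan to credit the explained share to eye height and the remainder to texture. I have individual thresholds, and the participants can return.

Viewers' apparent eye level can miss the vanishing point and rise with the floor, so your remainder may partly reflect an overstated drop in eye height. Before fitting weights, restore the viewing setup and average six to ten eye-level line settings per person and scene. Multiply the mean setting's on-screen height above that scene's pillar base by simulated pillar distance over screen distance. Recalculate gap-to-height ratios with this value, and report the geometric ratios too, since support for subjective scaling is thin. Whatever difference survives may reflect texture, but confirm that by varying texture separately.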